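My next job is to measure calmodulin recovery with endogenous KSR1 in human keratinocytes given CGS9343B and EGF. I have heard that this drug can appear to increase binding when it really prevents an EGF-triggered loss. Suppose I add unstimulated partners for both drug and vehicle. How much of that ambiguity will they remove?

They will let me separate altered resting binding from prevented loss, because I can subtract each treatment's resting calmodulin-to-KSR1 ratio from its stimulated ratio. They won't tell me whether the drug acts through calmodulin. Nor can I assume there is a loss to prevent. EGF strips the complex, and the drug preserves it, in starved mouse embryo fibroblasts overexpressing KSR1, so endogenous protein in keratinocytes needs checking. I will run all four conditions together, lyse and wash in 1 mM calcium, and read the vehicle pair first.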